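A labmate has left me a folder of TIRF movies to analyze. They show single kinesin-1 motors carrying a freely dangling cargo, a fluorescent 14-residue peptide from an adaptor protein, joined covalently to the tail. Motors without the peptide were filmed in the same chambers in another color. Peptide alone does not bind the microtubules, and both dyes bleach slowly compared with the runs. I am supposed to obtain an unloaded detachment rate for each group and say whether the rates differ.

Before I take reciprocals, I should ask whether a visible run means the same thing in both groups. It might not if the cargo were much larger than the motor. Something like 3 kb of free DNA adds almost no drag, yet diffuses slowly enough that a detached motor can probably rebind unseen. Consecutive runs then merge, and the mean can grow by a third to a half without any change in the motor's grip.

This cargo has only 14 residues. Even with its dye, it weighs a few kilodaltons, against a hundred or more for the motor dimer. It will hardly change the diffusion coefficient, so both kinds of motor should leave the microtubule equally quickly after letting go. I have no reason to apply a rebinding factor or request a series of cargo sizes.

I will do the ordinary analysis. I will use the same minimum duration for both groups, estimate each τ as the mean minus that minimum, and report k = 1/τ. Then I will bootstrap the ratio of the rates and see whether its confidence interval excludes 1.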